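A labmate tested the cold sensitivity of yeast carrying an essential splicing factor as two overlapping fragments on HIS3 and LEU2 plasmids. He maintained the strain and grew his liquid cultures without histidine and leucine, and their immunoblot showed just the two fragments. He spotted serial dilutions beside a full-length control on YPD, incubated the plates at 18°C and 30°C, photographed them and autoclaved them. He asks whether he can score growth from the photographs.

Score the photographs as usual. Rich medium becomes a concern when a strain like this is expanded for later work, since the overlapping fragments may recombine and cells with the restored gene can overtake the rest. Here both markers were selected right up to spotting, and the YPD plates were the endpoint, with nothing propagated from them. No unselected culture fed into the assay or any later experiment. He can compare each dilution series with the control at both temperatures, without repeating the test on dropout plates.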